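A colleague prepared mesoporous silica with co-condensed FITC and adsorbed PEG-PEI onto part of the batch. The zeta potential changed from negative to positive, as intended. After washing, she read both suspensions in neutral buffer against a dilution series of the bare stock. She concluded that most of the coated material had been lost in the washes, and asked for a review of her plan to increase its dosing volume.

The dose should stay unchanged until the material has been measured again. PEG-PEI can dim these particles roughly 5- to 20-fold, so she could be adding extra particles to replace ones that are still there. Positive charge does not guarantee brighter fluorescein, and PEI may instead trap protons near the dye. The range has little evidence behind it and needs checking locally.

She should establish each stock's silica concentration independently, for example by silicon analysis. Using a bare control given identical incubation and washes, she can then measure R = (coated − blank)/(bare − blank) at equal silica concentration and gain. The wash supernatants should be checked for dye.

For subsequent liquid samples, each formulation needs standards from its own dosing suspension in matching medium. She should rock samples, standards and blanks overnight in 1 M NaOH, read at 490 nm excitation and 520 nm emission, and calculate concentration = (signal − blank)/slope. If digestion brings R towards 1, the dye's environment is implicated. A persistent gap suggests lost dye.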